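Dear student,

Normal cardiac blood markers in a mouse that sickens days after dosing might persuade you that its heart was spared. Yet the markers can peak and subside while it still looks well, probably because leakage stops and the blood clears them.

Similarly, manganese injected into mouse cortex can brighten brainstem targets on MRI within hours, then fade by the next day, probably as clearance outruns supply. Both signals have come and gone before the late observer arrives.

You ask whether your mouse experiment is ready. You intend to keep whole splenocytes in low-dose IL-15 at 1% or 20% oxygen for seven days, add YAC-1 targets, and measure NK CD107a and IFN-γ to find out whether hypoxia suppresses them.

You too have one endpoint after a long unwatched stretch, during which a difference can dissolve. Your harvest resembles the late blood sample and scan, although I suspect a declining control here rather than clearance. You could miss real suppression.

Human PBMCs show suppression of both responses on day 3. By day 7, degranulation matches and IFN-γ favours hypoxia, probably because normoxic cells divide and lose cytokine output. Killing nevertheless remains impaired. Mouse timing may differ, so first pilot days 1, 3 and 7 with a division dye, challenging at each culture's own oxygen level. Follow both arms, take your flow readings when they clearly separate, and count dead targets before declaring function intact.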